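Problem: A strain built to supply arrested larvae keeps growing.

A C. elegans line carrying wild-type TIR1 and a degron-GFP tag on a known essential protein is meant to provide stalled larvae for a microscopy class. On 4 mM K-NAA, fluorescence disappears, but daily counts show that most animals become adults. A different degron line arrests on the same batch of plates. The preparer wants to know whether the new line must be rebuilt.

Possible cause: This target may respond differently to IAA. One auxin can halt larvae that the other allows to mature, even when both extinguish GFP. The line that does arrest proves that the plates are active, but it cannot select the compound for another protein.

Remedy: Compare both auxins before rebuilding anything.

1. Prepare separate plates containing 4 mM IAA, an equal amount of ethanol alone, 4 mM K-NAA, or no additive.
2. Transfer at least 100 synchronized larvae to each condition, and duplicate the set with the TIR1-only parent.
3. After two hours or longer, look for remaining GFP in several tissues.
4. Note the stage and fraction arrested each day until day four, and check any adults for gonad defects.

Decision: Use whichever auxin gives repeatable arrest while leaving the controls healthy. If neither does, residual protein may be sustaining growth, and a redesign is reasonable. Do not switch other lines without checking them. Evidence is limited to a few targets, and neither compound is consistently more effective.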